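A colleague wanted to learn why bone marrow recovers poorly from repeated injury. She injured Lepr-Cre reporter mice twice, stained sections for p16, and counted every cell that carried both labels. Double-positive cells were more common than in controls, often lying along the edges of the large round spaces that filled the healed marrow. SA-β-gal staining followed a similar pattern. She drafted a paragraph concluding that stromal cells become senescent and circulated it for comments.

The large round spaces are probably adipocytes, and the labeled cells along their edges may be those adipocytes' own rims and nuclei. Fat cells made from Lepr-expressing stroma inherit its label, and after repeated injury they tend to carry most of both markers. Her count could therefore rise through a change of fate alone.

She should repeat the stains with perilipin and LepR antibody, using optical sections to decide whether each nucleus belongs to the fat cell or a neighbor. Reporter cells then go into three bins: adipocyte, LepR-positive stroma without perilipin, and other. Each bin needs a total per marrow area, a positive fraction, and a share of the overall signal, calculated per mouse and compared with same-sex controls. Her conclusion requires at least that the positive fraction rise in the stromal bin.

For now, the draft should say that senescence-associated markers increased in Lepr-lineage cells, probably in adipocytes. Poor recovery needs its own colony and osteogenesis assays, because stroma can fail without these markers, and stained adipocytes are not necessarily harmful.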